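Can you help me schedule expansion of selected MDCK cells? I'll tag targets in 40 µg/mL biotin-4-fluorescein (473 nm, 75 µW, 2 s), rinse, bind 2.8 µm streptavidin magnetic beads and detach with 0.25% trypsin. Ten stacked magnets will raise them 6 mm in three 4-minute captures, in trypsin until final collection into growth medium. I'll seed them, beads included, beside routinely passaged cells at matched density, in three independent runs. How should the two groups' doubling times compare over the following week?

Let's follow a cell through the procedure and ask what could still affect it days later. First we excite fluorescein, which generates some reactive oxygen as it bleaches and attaches biotin. The dose is 75 µW for 2 seconds, or 150 µJ. That is locally intense when focused, but it is brief, the dye is mainly outside the cell, and we rinse it away. To change a week's doubling time, the injury would have to persist in the descendants. Losing an occasional founder is much more plausible.

Next we have trypsin. Three captures add at least twelve minutes to detachment, stripping surface proteins, and any EDTA also loosens junctions. That could matter for delicate primary cells, but MDCK cells are robust and often need ten to twenty minutes just to detach. Once we neutralize the trypsin in serum-containing medium, they should rebuild their adhesion proteins within hours to a day. We might see slower attachment, with little effect on later cycles.

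Then we have the beads and magnets. The pull needs only to lift a cell whose weight in liquid is roughly a piconewton, and even forces well above that are small beside those an epithelial cell exerts on its substrate. The beads may stay attached or be engulfed, but their iron oxide is held in polymer and their number per cell falls with each division. The streptavidin they carry is also too little to matter at a few beads per captured cell. Since we match seeding density, any penalty from sparse plating applies to both groups.

We should expect essentially the same doubling time in both groups, roughly 18 to 24 hours depending on the strain and medium. We can schedule from your usual MDCK rate and the number of cells that attach, allow up to a day for recovery, and compare growth from about day two until the cultures approach confluence.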